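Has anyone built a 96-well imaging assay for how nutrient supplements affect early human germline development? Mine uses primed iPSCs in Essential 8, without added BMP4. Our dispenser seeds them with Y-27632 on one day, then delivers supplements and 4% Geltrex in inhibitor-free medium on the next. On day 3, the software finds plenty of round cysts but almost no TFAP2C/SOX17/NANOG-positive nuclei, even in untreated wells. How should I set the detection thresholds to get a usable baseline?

Reschedule the dispenser before adjusting the thresholds. Cells first overlaid a day after seeding become epiblast-like or amniotic cysts without germ cell-like cells, so looser thresholds would mostly count background. An early overlay produces the mixed colonies in which amnion-like cells induce the fate you want to measure.

Coat the wells with 1% Geltrex for at least an hour at 37°C. Dispense 35,000 cells/cm² in Essential 8 with 10 µM Y-27632. For this format, program a gentle exchange 2.5 hours later into Essential 8 containing cold-mixed 4% Geltrex and 10 µM Y-27632. The inhibitor comes out 24 hours after seeding, when you begin daily overlay renewals. Stagger the plates so that each gets the same interval.

On day 3, score triple-positive nuclei over total nuclei, expecting a baseline of a few percent. Wells given 500 nM LDN193189 for the first two days provide a negative control for your scoring. Timing has not been finely mapped, so check your early overlay against 12 and 24 hours before testing supplements.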